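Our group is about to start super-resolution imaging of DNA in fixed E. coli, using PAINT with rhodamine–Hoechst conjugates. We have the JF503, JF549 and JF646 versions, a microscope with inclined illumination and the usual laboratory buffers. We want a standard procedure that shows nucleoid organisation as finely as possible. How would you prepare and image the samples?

Your most useful choice is the imaging buffer. Plain PBS gives usable images, but all three probes are brighter in Tris with cysteamine (MEA), and they bind for about as long. Expect localisation uncertainty to shrink by around a third with JF503-Hoechst and by less with the other two.

Treat the fixed cells with 0.5% Triton X-100 for 45–60 minutes and wash them. On the day, make 100 mM Tris, 100 mM MEA and 10 mM NaCl, adjusting to pH 8.0 once the MEA has dissolved. An oxygen scavenger is unnecessary. Keep the formulation intact, as the advantage may lie in its pH, salt or Tris as well as its thiol.

Titrate the probe upwards within 400–800 pM, stopping short of overlapping spots. Record 10,000–15,000 inclined-illumination frames at 20–30 ms and 1–5 kW/cm², then merge consecutive localisations.

The exception is combined PALM work, since thiols can impair photoactivatable proteins such as PAmCherry. There, JF503-Hoechst is workable in thiol-free 150 mM Tris at pH 8.0, though it may be dimmer. For your DNA imaging, make complete Tris/MEA the standard.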